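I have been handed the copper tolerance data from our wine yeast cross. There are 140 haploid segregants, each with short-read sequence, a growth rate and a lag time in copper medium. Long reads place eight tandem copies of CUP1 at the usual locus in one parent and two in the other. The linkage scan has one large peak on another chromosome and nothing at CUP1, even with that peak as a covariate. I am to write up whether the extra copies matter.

What did the scan actually test? Its markers tell me which parent supplied the region. But an array can shrink or grow between unchanged flanks, so a segregant labeled as having eight copies might have three. Enough losses would hide a real effect. I need each segregant's own count.

1. For all 140, I will divide mean deduplicated depth across the repeat unit by depth in single-copy flanks, mapping to a reference with just one unit. If the sequenced and assayed cultures differ, quantitative PCR on the assayed ones is preferable.

2. I will plot counts by flanking haplotype and calculate f, the difference between the class means divided by the parental difference of six. With a linear effect, the sample needed grows roughly as 1/f², so retaining half the difference would require four times as many segregants. Depth only averages a culture, so I will also look for variation among subclones and among parental long reads spanning the array.

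3. I will tabulate copies against the allele at the large peak, make sure every available combination is phenotyped, and flag sparse ones.

4. The central test is trait = a + b × copies + c × genotype + d × copies × genotype, with the peak allele coded 0 or 1. I will report both slopes, b and b + d, with confidence intervals. Rate and lag get separate fits because they may respond in different backgrounds. Treating copies as categories will check for saturation.

5. I will refit among carriers of the eight-copy parent's haplotype, to separate dosage from linked variants.

6. I will confirm with otherwise identical clones differing in copies, including a single-copy clone in the responsive background, and recount during the assay.

I can write that dosage matters little only if these tests exclude a meaningful effect. For now, all I have is that no haplotype effect was detected.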